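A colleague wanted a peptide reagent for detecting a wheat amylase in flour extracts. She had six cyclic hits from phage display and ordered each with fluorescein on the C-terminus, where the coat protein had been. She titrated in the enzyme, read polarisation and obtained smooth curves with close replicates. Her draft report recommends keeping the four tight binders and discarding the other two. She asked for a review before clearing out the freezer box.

The two rejections are premature, because each rests on a single dye conjugate. An end that carried a coat protein may still object to fluorescein, which could collide with the enzyme or distort the ring. A nanomolar binder can then look micromolar, with perfectly good replicates.

She should obtain both peptides without dye and measure them by surface plasmon resonance, discarding them only if they remain weak. The other four need unlabelled values too before she ranks them.

Since she wants a fluorescent reagent, she should also order N-terminal conjugates with the same short spacer. For each, she can titrate amylase into about 1 nM peptide and fit anisotropy to the bound fraction f = [S − √(S² − 4RL)]/(2L). Here R is total enzyme, L is total conjugate and S = R + L + Kd. A suitable probe has a Kd within a few-fold of its unlabelled parent's.

Evidence for this artefact is too sparse to say how common it is, so her two peptides may really be poor. Her present data cannot tell her.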